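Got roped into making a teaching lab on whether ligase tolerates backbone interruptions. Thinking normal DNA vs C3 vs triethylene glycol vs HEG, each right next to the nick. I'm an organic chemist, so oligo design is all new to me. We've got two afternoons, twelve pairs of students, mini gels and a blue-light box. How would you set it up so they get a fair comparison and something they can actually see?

I'd use one fluorescent strand throughout, changing only the strand carrying the spacer and the template bases opposite it. Order a 20-base strand with 5′ fluorescein, four 25-unit partners with 5′ phosphates, and templates of about 45 bases that hold them end to end. Ligation turns the fluorescent 20-mer into a slower band, visible under blue light without staining.

Keep one ordinary C at the nick and replace the second nucleotide with the spacer, so every substrate has the same reacting groups. Suppliers call your three C3, Spacer 9 and Spacer 18. Order them HPLC purified. Put two Ts opposite HEG to match its span, so you aren't just measuring poor fit. One T is a starting guess for the shorter spacers, so pilot neighbouring lengths. Avoid runs of A, which stack stiffly. All three may ligate poorly this close, so add a set with the spacer about eight bases away, which gives students a distance effect to find.

On the first afternoon, anneal labelled strand, template and partner at 0.5, 0.75 and 1 µM. Each pair runs all four substrates plus a no-ligase control, with six pairs taking each spacer position. Use 20 µL reactions with T4 DNA ligase at room temperature and 30 µM ATP, since more can stall the spacer reactions. Stop samples at 5 minutes and three hours in formamide with EDTA, and freeze them.

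On the second, heat the samples and run about 2 pmol per lane on precast 15% TBE-urea gels. Students photograph them and calculate product as a fraction of lane fluorescence. Use orange G, since blue dyes can mask bands.

Pilot it once, starting with ligase in slight molar excess, because HEG beside the nick takes hours even then. For the distant set, choose a dilution that barely finishes normal DNA in five minutes, because excess enzyme hides differences.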